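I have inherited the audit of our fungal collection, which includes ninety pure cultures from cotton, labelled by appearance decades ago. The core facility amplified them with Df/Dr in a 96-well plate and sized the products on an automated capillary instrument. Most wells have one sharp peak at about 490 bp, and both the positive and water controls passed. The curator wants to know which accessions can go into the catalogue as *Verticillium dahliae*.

The instrument measures length more finely than a gel, but the primers still decide what gets amplified. Df/Dr can make a product of this size from *Gibellulopsis nigrescens*, which also lives on cotton and could have fooled whoever wrote the labels. Some other *Verticillium* species can amplify too. Neither control tests for that, so I need sequence from every accession we name, however sharp its peak.

I will order ITS1/ITS4 amplification and sequencing, with repeats for poor reads. Then I will align the reads with authenticated sequences of all ten *Verticillium* species and *G. nigrescens*, trim them to a common length, and root a bootstrapped tree on *Gibellulopsis*.

Accessions in the *V. dahliae* group also need A1f/A1r, since *V. longisporum* A1/D3 shares their ITS type. I will accept those lacking the 310 bp product, provided the hybrid control gives it.

Evidence on how often Df/Dr misleads is thin, so I will ask the facility to run known *G. nigrescens* DNA under its conditions. Unsequenced accessions will be catalogued as presumptive.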